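Dear colleague,

A food analyst would naturally assume that an antibody test detects the same fraction of egg allergen at any concentration. Yet in baked goods the fraction can fall sharply at trace levels, for unknown reasons. Correcting with a concentrated reference can then clear a product that should fail.

Someone warming mice to imitate fever might similarly trust an established chamber setting. But what suits one strain overheats another, even one that is cooler at rest, perhaps because it moves more. Both people expect a new subject to respond just as their reference did, which brings me to your project.

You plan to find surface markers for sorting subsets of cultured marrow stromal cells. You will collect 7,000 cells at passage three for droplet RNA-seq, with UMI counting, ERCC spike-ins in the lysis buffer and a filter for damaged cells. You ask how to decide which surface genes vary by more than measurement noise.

You may be drawn to fit a noise curve to the spike-ins. They would then be your concentrated reference, or your familiar strain, with the stromal genes expected to follow suit. I claim no common mechanism, and the cause here is unknown, but spike-ins can be much noisier than endogenous RNA. You could lose abundant markers, just the ones you hope to sort with.

Set the spike-ins aside and calculate a Poisson baseline, which endogenous genes can follow closely when only technical noise is present. For gene counts k and endogenous totals N in n cells, take M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1), without logarithms. Rank markers by V/M. Other groups' experience varies, so include droplets of homogeneous stromal RNA, and check that their ratios sit near one before ordering antibodies.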